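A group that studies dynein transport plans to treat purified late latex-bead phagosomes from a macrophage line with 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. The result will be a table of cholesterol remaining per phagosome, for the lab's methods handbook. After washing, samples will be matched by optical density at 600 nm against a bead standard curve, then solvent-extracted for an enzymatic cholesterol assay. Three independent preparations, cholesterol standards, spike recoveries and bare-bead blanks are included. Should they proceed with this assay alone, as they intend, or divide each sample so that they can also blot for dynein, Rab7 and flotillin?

Methyl-β-cyclodextrin does more than remove cholesterol. At 10 to 30 mM it can take some phospholipid too, disturb membrane domains and release associated proteins, possibly including dynein, Rab7 and flotillin. That would be important if the group were attributing a change in transport to cholesterol. Their table, though, will state how much cholesterol remains per phagosome after a given treatment, and that number holds whether or not those proteins remain.

Could the side effects corrupt the number itself? Normalising to protein would be vulnerable, because the denominator could fall with dose. They are using optical density, which is dominated by scattering from the latex beads and should barely notice lost lipid or protein. Matching after washing also corrects for unequal recovery. Heavy clumping could distort the scattering, but nothing described suggests it, and a blot would not diagnose it. If the highest dose stripped some membrane outright, that would still be cholesterol lost under the stated conditions.

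Cyclodextrin also holds the extracted cholesterol in solution, so carryover could inflate the result or interfere with the enzymes. The complexes are water-soluble, however, and the samples are washed before extraction. The extraction solvent may swell or dissolve polystyrene, adding turbidity or trapping sterol. Bare-bead blanks will reveal background from that source, while spike recoveries will reveal losses or enzyme inhibition. Standards establish the working range, and three independent preparations will show how reproducible the depletion is, which is what a handbook reader needs.

Dividing the samples has a cost. It would leave less material for the cholesterol assay, particularly at 30 mM where the signal should be weakest, and would add three blots with their own loading problems. No band pattern would alter an entry in the table. Protein retention belongs with a later motility experiment, where it could affect the interpretation.

They should proceed with the cholesterol assay alone, as they intend.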